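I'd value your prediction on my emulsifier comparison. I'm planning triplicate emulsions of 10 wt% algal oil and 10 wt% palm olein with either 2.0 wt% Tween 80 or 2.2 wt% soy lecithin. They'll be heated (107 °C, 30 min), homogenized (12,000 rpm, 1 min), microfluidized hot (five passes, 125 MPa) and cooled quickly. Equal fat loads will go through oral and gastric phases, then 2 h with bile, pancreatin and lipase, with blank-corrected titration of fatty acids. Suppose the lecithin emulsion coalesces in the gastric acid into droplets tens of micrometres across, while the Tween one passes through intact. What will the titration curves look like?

Let's imagine we got a misleading comparison despite clean blanks, and work backwards. One thing the blanks can't see is a difference in droplet size straight from the microfluidizer. With ample emulsifier and five passes at 125 MPa, though, we expect both emulsions to start at roughly 0.2 µm, perhaps differing twofold. At equal fat load, area varies inversely with diameter, so coalescence to 20 µm costs about a hundredfold in surface. A starting mismatch would have to be enormous to compete.

We could also be misled if the intact Tween coat kept lipase off the oil, which a blank would again miss. To reverse the result, that barrier would have to cancel the huge area advantage for much of the run. At usual intestinal concentrations, bile displaces Tween and the colipase in pancreatin helps lipase anchor, so a short lag is more plausible than lasting inhibition. Meanwhile, bile and gentle stirring won't quickly turn the coalesced lecithin droplets back into submicron ones.

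So we draw the Tween curve rising steeply, perhaps after a brief delay, and bending towards a plateau within roughly the first half hour. We draw the lecithin curve below it, with a shallower, more sustained climb. The initial rates will probably differ much less than a hundredfold, because enzyme supply and product removal limit the fine emulsion. By two hours we expect the gap to have narrowed, with lecithin probably still lower and still rising.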